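A fly geneticist naturally assumes that the repressor Gal80 keeps every cell outside a marked clone dark. With the eye driver GMR-Gal4, however, the larval optic nerve fluoresces anyway and can be scored as a misrouted axon. Nobody knows why. In general, installing a repressor does not establish that output is zero.

Exercise.

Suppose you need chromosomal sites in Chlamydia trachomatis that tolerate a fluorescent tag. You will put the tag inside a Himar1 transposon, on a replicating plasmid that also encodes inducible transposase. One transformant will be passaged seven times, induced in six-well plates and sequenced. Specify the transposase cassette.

Solution. Seven passages is a long time to trust an off state, since even slight harmful activity accumulates. The switch stands where Gal80 did, although they needn't share a mechanism. A glowing nerve can be excluded from counts, whereas early transposition can cost you the plasmid or the cell, leaving nothing to map. Prevention is therefore necessary.

Use the strongest transposase compatible with the whole expansion. In Chlamydia, hyperactive C9 can prevent transformation or disappear during passage, probably because of leakage. Specify the intermediate E137K variant behind a tet promoter plus a theophylline riboswitch, which is known to propagate and still transpose there. Before inducing, check that it keeps pace with an empty-vector control under selection through passage seven.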